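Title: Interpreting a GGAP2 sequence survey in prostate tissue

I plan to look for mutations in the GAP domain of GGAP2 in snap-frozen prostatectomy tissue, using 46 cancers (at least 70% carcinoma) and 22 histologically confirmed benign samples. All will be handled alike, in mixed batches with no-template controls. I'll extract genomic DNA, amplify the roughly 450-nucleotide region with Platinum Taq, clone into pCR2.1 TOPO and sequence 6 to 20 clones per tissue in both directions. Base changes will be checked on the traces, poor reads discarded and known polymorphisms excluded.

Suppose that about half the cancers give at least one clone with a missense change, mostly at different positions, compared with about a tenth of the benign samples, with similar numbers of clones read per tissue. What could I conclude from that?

If I imagine this result proving wrong despite clean controls, I look first at the PCR. Platinum Taq does not proofread, and cloning turns a single miscopied molecule into a clean change on both strands. Neither trace inspection nor no-template controls would reveal it, and scattered missense changes are just what it would produce.

The benign samples do see that step, though. They have the same sequence, enzyme, batches and clone numbers. At roughly a dozen clones per tissue, a tenth of tissues being positive implies about 1% missense clones, whereas half being positive implies about 5–6%. The benign figure is low for Taq, so I would readily attribute all of it to copying error. To explain the cancers, however, the error rate would have to be several times higher in their reactions alone. Chance is also a poor explanation for about 23 of 46 against 2 of 22.

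What the benign samples cannot see is a difference in the templates themselves, such as more damaged or less amplifiable tumour DNA. That would again need to be a severalfold effect. It would worry me with formalin-fixed material, but I think it unlikely in snap-frozen prostatectomy tissue processed alike. A strong excess of C-to-T or G-to-T changes would make me revisit it.

I would conclude that these cancers carry an excess of heterogeneous missense variants in the GAP domain, which shared Taq error does not explain. Changes found in only a small fraction of clones from such tumour-rich tissue would suggest subclonal variants. I could not vouch for any single-clone change or treat one half as the exact mutation prevalence, so I would confirm named variants by independent high-fidelity amplification with deep sequencing or digital PCR. Nor would I yet call them drivers, since a generally raised mutation burden could give the same pattern.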